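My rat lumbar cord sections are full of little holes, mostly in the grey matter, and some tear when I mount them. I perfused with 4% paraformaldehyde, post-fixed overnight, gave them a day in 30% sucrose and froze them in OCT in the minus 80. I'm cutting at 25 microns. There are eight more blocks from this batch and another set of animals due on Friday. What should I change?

This sounds like ice crystal damage, so the main change is to freeze faster. OCT blocks freeze slowly in the air of a minus 80, letting large crystals grow, and grey matter shows it most. Incomplete cryoprotection may contribute if the cords hadn't sunk after their day in sucrose.

For Friday, keep the perfusion and overnight post-fix. Leave the cords in 30% sucrose in phosphate buffer at 4 °C until they sink, then give them another day, usually two to three days in total. Blot off the surface sucrose, which otherwise makes tissue separate from the block, and sit them in OCT for 20 to 30 minutes. Freeze in a small mould in isopentane chilled with dry ice to about minus 50 °C, removing the block once it is solid white. Powdered dry ice is a good fallback. Store the blocks tightly wrapped at minus 80. Freeze and cut a spare piece of thoracic cord first, while the lumbar pieces wait safely in sucrose.

The eight existing blocks probably have the same damage, and refreezing won't close the holes. You can reduce the tearing, though. Let one equilibrate in the cryostat for at least 30 minutes at about minus 20 °C, use a fresh blade, and collect directly onto charged slides, drying them for an hour or so before staining. If you need free-floating sections, cut at 35 to 40 microns and float them onto slides from buffer.

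Look at a section straight off the blade. Rounded holes throughout fit freezing damage, cracks parallel to the edge suggest the block is too cold, and a tear that always follows the same line points to a nick in the blade or anti-roll plate. If sections only disintegrate during washes, suspect weak fixation and make fresh paraformaldehyde for Friday. Mildly affected blocks may serve for locating labelling, but I wouldn't trust them for fine morphology or percentage area measurements.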